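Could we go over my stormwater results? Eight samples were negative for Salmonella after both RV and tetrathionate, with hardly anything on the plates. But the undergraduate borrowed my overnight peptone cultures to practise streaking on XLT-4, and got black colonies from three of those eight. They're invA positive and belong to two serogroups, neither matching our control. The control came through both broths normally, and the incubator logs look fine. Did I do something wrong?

Probably not. RV and tetrathionate can both miss Salmonella from surface water that grows when the peptone is plated directly. Two serogroups that differ from your control make contamination unlikely, so those three samples look like real positives. I'd consider these causes, in order:

1. The broths were too harsh for these cells, possibly because they were stressed by their time in water. Some environmental Salmonella grow poorly under selection that a lab control tolerates, especially at 42 to 43°C, and your nearly bare plates fit that. Running tetrathionate at 35 to 37°C may help, though losses happen there too.
2. The broths were more selective than intended, which a heavy control inoculum can hide. Check the RV concentration and the iodine and any brilliant green additions, and remake them if in doubt.
3. The transfer or plating differed. Check that you moved 0.1 mL of mixed culture into 10 mL RV and 1 mL into 10 mL tetrathionate. If your agar or lot differed from the undergraduate's, try theirs.

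To separate these, put the three isolates and your control through current and fresh broths at about 10 to 100 CFU per tube, with peptone as a viability check, and plate on both agars. If only the wild isolates fail in both batches, it is strain sensitivity. Failure only in the current batch points to preparation, and failure on one agar points to the plates. If everything grows, the first cause still fits, since regrown isolates are no longer stressed. Repeat with spiked stormwater to check the transfer and sample matrix.

If you still have the peptone cultures, restreak all eight today and run invA PCR on them, since the other five may not be true negatives. Freeze the isolates and some of each culture in glycerol.

From now on, I'd streak the peptone onto XLT-4 the day you inoculate both broths. Record each route, and score a sample "not detected" only when all three are negative. Report these three samples as positive by direct plating after pre-enrichment, and tell the undergraduate that the practice paid off.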